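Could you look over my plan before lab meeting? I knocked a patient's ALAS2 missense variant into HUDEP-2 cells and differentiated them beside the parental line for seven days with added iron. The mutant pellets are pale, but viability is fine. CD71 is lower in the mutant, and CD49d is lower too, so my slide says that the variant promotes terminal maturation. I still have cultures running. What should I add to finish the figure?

Hold that headline, because the direction could be backward. Erythroblasts that are short of heme and loaded with iron can lose both markers while remaining less mature. Your variant may be shifting the two together, so CD49d is no second witness.

First, make May-Grünwald-Giemsa cytospins and have a colleague hide the labels. Count each stage from proerythroblast to orthochromatic, going by size and nuclear condensation, since poor hemoglobinization distorts color. Base the headline on those counts.

Next, differentiate the mutant with 1 mM 5-aminolevulinic acid to bypass ALAS2, and repeat the slides, adding Prussian blue. If heme and late forms increase while ring sideroblasts decrease, you have support for a maturation defect due to heme deficiency.

For any expression panel, skip marker sorting and collect parental cells early enough that they look no more mature than your day 7 mutants.

This reversal has been little studied, so your own slides must decide. For lab meeting, say that both markers are lower and may not reflect stage in these cells.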